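A vesicle that stains for all forms of an enzyme, but not for its precursor, seems to hold the cleaved form. Yet cells with no detectable cleaved enzyme show this pattern too, possibly because folding or a partner conceals the precursor's distinguishing loop.

In Pseudomonas biofilms, fluorescent probes miss RNA lying on extracellular DNA fibres, because the DNA shields it. Partial digestion of the DNA brings up the signal. Both methods report only the sites that a probe can reach.

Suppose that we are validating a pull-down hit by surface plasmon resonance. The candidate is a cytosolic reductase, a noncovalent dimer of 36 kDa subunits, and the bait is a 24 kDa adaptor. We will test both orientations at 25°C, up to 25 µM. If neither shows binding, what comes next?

Here too, the target could be present with its site covered, and so be scored as absent. The adaptor is the probe, and the cover would be the second subunit. Lysate may offer free subunits, whereas purified reductase is mostly paired in either orientation, so we could discard a real partner.

Such a hit might bind only as a monomer, probably through its dimer interface, so we remove the cover by dissociation. Amine-couple the reductase sparsely and record the immobilized response. Try 10 mM glycine for 30–60 seconds, stepping from pH 3 toward pH 2, until the response in running buffer settles at half. Then repeat the bait series, with an unrelated analyte to check for stickiness, before deciding against the hit.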